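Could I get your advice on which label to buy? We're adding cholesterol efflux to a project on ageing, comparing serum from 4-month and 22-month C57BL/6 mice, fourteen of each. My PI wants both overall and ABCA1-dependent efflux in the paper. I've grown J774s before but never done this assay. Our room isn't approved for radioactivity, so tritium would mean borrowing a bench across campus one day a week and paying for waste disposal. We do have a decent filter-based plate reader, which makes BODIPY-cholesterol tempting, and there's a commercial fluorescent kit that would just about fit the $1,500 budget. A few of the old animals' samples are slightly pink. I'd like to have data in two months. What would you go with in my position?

I'd buy BODIPY-cholesterol on its own, also sold as TopFluor cholesterol. It suits your reader, gives a good ABCA1 signal with apoA-I and should leave money for cpt-cAMP, apoA-I and repeats. Your 28 sera in triplicate, with and without cAMP, need 168 wells before controls, so kits get expensive quickly.

I'd start like this:

1. Seed about 70,000 J774s per well in 96-well plates. The next day, label for an hour with 25 µM BODIPY-cholesterol complexed with unlabelled cholesterol and methyl-beta-cyclodextrin.

2. Wash and equilibrate for 16 hours in 0.2% BSA, with or without 0.3 mM cpt-cAMP. If you use an ACAT inhibitor, keep it in throughout.

3. Deplete the sera of apoB with PEG, then apply the equivalent of 1 to 2% serum in phenol red-free medium for four hours. Include no-acceptor wells, apoA-I at 20 µg/mL and a pooled mouse serum on every plate, and balance ages across plates.

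4. Spin the medium and read it in black plates with fluorescein filters, around 485/520 nm. Express efflux as a percentage of the label in time-zero lysates, after subtracting no-acceptor release. Overall efflux is the value with cAMP, and the ABCA1-dependent part is the increase over untreated cells.

Warn your PI that this increase may be too small to show an age effect. Mouse serum takes up cholesterol mostly by other routes, so with tritium ABCA1 may account for only about a tenth of the total. BODIPY may give a different share, so measure the increase and its scatter in your pilot, and add wells if needed.

The pink samples need an early check, because haemoglobin can dampen fluorescence and mimic an age effect. Add a fixed amount of label to diluted pink and clear samples without cells, and read unspiked blanks too. Slight haemolysis will probably matter little at this dilution. If recovery differs by more than about 10%, correct each sample for its recovery and analyse with and without those animals.

Allow three weeks for piloting on spare serum, aiming for at least a threefold cAMP response with apoA-I, then two for samples and the rest for repeats. I'd borrow the tritium bench only if interference persists, and choose the kit only if making the labelling complex holds you up and it allows cAMP treatment.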